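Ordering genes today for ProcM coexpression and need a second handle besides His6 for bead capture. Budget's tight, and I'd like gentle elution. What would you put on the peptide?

I'd use Strep-tag II at the N-terminus, next to His6 and ahead of the leader. It is only eight residues, elutes under native conditions, and binds reusable resin that generally costs less per capture than antibody beads. It contains a serine, so keep it away from the core, where ProcM might dehydrate it.

1. Order the gene with His6, Strep-tag II, a short flexible linker, the leader and the core, in that order. Leave both tags off ProcM so you don't capture the enzyme directly.
2. Bind to Strep-Tactin beads for 30 minutes at 4 °C in 100 mM Tris at pH 8 with 150 mM NaCl. Wash three times briefly, because the affinity is modest.
3. Elute with 2.5 mM desthiobiotin in the same buffer, then regenerate with HABA. Check which beads you're buying, since Strep-Tactin XT needs 50 mM biotin and different regeneration. Ordinary streptavidin beads bind this tag too weakly to be a good substitute.
4. If you use both tags, run the nickel step first. It removes free biotin and most of the biotinylated E. coli protein, and lets you extract insoluble peptide in guanidine. Exchange into native buffer before the second capture.

Twin-Strep is worth the extra length, about 30 residues in total, if your peptide will be very dilute or must survive extensive washing.

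HA is the better choice if the handle has to stay on the core after leader removal, which would take any N-terminal tags with it. It has no Ser, Thr or Cys for ProcM to modify, so it can go at the C-terminus after a short glycine spacer. It elutes gently with about 1 mg/mL HA peptide at 30 to 37 °C, although the beads cost more. FLAG elutes more easily, with about 100 µg/mL FLAG peptide, but a tag on the core is part of the substrate, and FLAG near the ring can prevent cyclization by ProcM, possibly through its dense charge. It may be tolerated farther away, but I'd only try it alongside an HA version. Confirm by mass spectrometry that one such construct is still fully modified before ordering a large set, using fragmentation because ring closure doesn't change the mass.

Before submitting today, check that any leader cleavage site you plan to use doesn't also occur in your core.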